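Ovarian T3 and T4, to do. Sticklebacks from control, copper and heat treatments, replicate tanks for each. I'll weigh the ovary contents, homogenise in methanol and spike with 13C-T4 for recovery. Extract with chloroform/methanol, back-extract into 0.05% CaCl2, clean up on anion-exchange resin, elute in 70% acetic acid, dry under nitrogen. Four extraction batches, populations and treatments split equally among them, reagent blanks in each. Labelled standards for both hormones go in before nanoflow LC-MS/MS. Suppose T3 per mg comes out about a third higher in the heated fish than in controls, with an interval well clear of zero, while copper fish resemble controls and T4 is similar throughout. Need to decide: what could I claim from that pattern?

Your comparison depends on whether anything besides hormone content differs between heated and control samples. Batch variation is one candidate, since partitioning, resin elution and drying can all vary in yield. But each batch contains the treatments and populations equally, so a poor batch lowers all groups together. That adds scatter, which a batch term can absorb, without creating a one-third difference.

The recovery correction deserves a closer look, because only T4 has a tracer through extraction. The final labelled standards, provided they are distinguishable from that spike, correct for ion suppression and injection but not for earlier T3 losses. If T3 and T4 recover differently, absolute T3 will be off, but a common factor cancels between treatments. To explain your result, T3 recovery would have to rise from, say, 60% to 80% specifically in heated ovaries. Different lipid content could shift it a little, but such a large change would probably affect the closely related T4 too. Similar 13C-T4 recoveries across treatments would make this explanation very unlikely.

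The denominator could also differ, since heat can alter egg maturity and hydration. However, you would need about 25% less mass for the same hormone content, and that would raise T4 per mg as well. Your unchanged T4 argues against a simple concentration effect.

With the interval reflecting replicate tanks, you can claim that heat treatment raised ovarian T3 concentration by about a third, with no detectable change in T4 and no detectable copper effect at this exposure. Give the intervals for those null results, and note that absolute T3 values rely on T4 recovery. The pattern fits altered conversion, transport or deposition of T3, possibly linked to maturation, but it does not identify the mechanism or show an effect on offspring.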